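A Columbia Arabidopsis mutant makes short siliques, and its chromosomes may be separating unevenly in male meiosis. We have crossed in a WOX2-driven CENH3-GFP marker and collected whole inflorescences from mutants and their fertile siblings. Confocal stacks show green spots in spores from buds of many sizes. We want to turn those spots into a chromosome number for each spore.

Ordinarily one would count the youngest, thinnest-walled spores, but their spots need not be centromeres. In general:

Spots = resolved, labeled centromeres + autofluorescent dots.

The last term is typically one from meiocytes through tetrads and young spores, even without GFP, and becomes zero at the mid-uninucleate stage. With WOX2, the first term stays zero until the late uninucleate stage. Mitosis then brings doublets and condensed nuclei. It follows that we should count only enlarged, vacuolate, late uninucleate spores, through their entire decondensed nucleus. Experience differs between laboratories, so verify this timing in identically imaged reporter and nontransgenic buds.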